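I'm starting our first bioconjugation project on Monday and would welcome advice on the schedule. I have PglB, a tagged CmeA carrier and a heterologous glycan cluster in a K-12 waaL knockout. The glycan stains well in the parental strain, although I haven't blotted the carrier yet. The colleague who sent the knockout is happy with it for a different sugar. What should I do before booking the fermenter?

Run one flask first, since your colleague's experience cannot predict your conversion. On an unsaturated anti-tag blot, divide the whole ladder's signal by the total carrier signal. If most is glycosylated, as is quite possible with PglB, keep your strain. If little is, try knocking out wbbH through wbbL while sparing wecA. These native O-antigen genes survive a waaL deletion and can sharply restrict conjugate production, despite making no O-antigen. The evidence comes from PglL, so test both hosts side by side and book the fermenter according to purified conjugate sugar per litre.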